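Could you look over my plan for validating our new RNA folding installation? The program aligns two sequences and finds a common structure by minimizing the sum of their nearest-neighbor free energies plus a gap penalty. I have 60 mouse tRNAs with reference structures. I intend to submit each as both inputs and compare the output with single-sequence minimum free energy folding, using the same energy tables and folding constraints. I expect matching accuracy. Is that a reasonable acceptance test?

Yes, go ahead. Self-comparison can mislead when a grammar trained on diverged homologs has learned to reward conserved positions with pairing, because identical inputs then attract false pairs. Your program scores only free energies and gaps, so it has no such reward. With two identical sequences, the best solution needs no gaps and scores twice the single-sequence minimum energy.

1. Run each tRNA in both modes, keeping temperature, dangling-end treatment and loop limits the same.

2. Confirm that the joint energy is twice the single-sequence energy, allowing for rounding.

3. Compare the base pairs. Different structures with equal energy may simply reflect how ties are broken.

4. Score one copy against the reference, reporting sensitivity (correct/reference pairs) and positive predictive value (correct/predicted pairs). Apart from ties, both should agree between modes.

Investigate any other discrepancy as a matter of settings, search heuristics or installation. If the runs agree, accept the test as passed. You need no allowance for extra predicted pairs.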